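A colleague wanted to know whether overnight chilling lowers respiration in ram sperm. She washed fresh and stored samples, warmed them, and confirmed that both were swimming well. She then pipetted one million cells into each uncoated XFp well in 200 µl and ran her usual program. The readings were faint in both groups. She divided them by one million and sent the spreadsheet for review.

The XFp measures only the cells inside a temporary 2 µl chamber, which here held about 10,000 sperm. Her signal was therefore weak and her denominator roughly 100 times too large. She should repeat with more sperm, still unattached. Eight million per well gives stable rates with mouse sperm because mixing restores oxygen between readings. Ram sperm need their own titration, with oxygen recovery checked at every cycle. She should then count each remixed well after the run and report rate / (sperm per µl × 2 µl).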